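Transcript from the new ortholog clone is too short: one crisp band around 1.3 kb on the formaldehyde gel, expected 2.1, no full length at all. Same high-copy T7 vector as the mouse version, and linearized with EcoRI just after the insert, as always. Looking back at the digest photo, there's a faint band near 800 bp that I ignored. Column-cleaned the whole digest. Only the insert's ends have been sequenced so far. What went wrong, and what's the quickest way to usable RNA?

The ortholog almost certainly has an internal EcoRI site. A cut 1.3 kb into the insert would give your short runoff and release the remaining 800 bp, just as your digest shows. That fragment has no promoter, so it makes no RNA.

The quickest fix depends on what's in your freezer:

- If you have suitable primers, PCR from uncut plasmid, starting upstream of T7 and ending just past the insert, including any poly(A) tract you need. Use a proofreading enzyme, about 5 ng plasmid and 25 cycles. Confirm a single band, column purify and transcribe 0.5 µg. I'd choose this, since it gives RNA today without knowing the internal sequence.
- Otherwise, test two or three enzymes that cut downstream in the polylinker, preferably leaving blunt ends or 5' overhangs. Choose one giving a single band about 800 bp larger than the big EcoRI fragment, run alongside. Then cut 5 µg, clean it up and transcribe as usual.

Don't bother with the existing digest or a partial EcoRI digest, which would give mixed transcripts. Run the new RNA beside the mouse transcript to confirm its size.

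Send the clone for whole-plasmid sequencing today, too. That will confirm the site, identify safe enzymes and check the unread middle before you commit the RNA to experiments.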